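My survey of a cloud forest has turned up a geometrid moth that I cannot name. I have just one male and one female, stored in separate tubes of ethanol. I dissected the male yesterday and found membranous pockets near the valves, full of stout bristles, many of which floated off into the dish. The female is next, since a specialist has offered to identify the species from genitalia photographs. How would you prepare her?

Those floating bristles are a reason to photograph her before you clean or extend anything. In Mimallonidae, similar setae apparently pass into pouches beside the female's papillae anales, and simply extending the tip can eject most of them. The evidence is slight even in that family and may not apply to yours, but you have no second female.

Save and photograph the male's bristles. Macerate the female and transfer her gently to clean dilute ethanol, using tools that have not touched him. Take stacked dorsal and ventral images of the submerged, retracted tip, noting any pouches and how full they are. Then coax the segments out with a brush while watching through the microscope. Put anything released into labeled vials by side, retake both views and compare them for losses.

Check recovered bristles against his and hers for length, thickness and shape, and look for sockets in any pouch. A match would not prove that your moths are one species. If you find no pouches or lodged material, clean, stain and photograph her normally.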